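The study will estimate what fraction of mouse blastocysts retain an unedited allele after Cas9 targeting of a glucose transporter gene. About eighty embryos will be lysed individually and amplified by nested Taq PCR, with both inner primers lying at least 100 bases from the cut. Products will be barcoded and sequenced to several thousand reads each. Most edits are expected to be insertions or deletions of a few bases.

Both PCR rounds will use the standard 1.5 mM MgCl₂ and the primers' usual annealing temperatures. Small indels get mistaken for wild type when a primer covers the cut and the presence of a band decides the genotype. Such assays call for trying both 0.8–1.0 mM magnesium and hotter annealing against controls, since success differs across laboratories. Our primers lie well clear of the cut, and the reads will supply the genotype. We want every allele to amplify, so restricting magnesium would only risk losing samples.

1. We will amplify 400–500 bp around the target, perform the inner reaction, and confirm each product on a gel. Unedited embryos and lysis-buffer blanks will accompany every plate.

2. Embryos giving no product or fewer than 1,000 usable reads will be listed as untyped and left out of the denominator.

3. Reads will be filtered for quality, trimmed of primers and aligned to the reference. Only those spanning the whole target site will be counted.

4. A read will count as edited if it carries an insertion or deletion within or overlapping the protospacer and PAM. The unedited embryos will show the background error rate.

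5. For each embryo, we will divide unedited reads by all counted reads. A value of at least 5% will be classed as retaining an unedited allele, and we will repeat the classification at 1% to show how much minor mosaic alleles affect the answer.

6. Edited alleles will be separated into frameshift and in-frame classes, because the latter may leave a working transporter. Embryos with more than two well-supported alleles will be marked as mosaic.

7. We will divide the number of embryos retaining an unedited allele by the number successfully typed, and report that proportion with a 95% Wilson confidence interval as the primary result.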